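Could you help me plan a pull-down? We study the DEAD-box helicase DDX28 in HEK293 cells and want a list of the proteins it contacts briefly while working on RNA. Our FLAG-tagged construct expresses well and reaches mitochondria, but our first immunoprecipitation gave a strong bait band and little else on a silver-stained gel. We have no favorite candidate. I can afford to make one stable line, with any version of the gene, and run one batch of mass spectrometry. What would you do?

A quick list made with the usual motif II E→Q "trap" could omit the very partners you want. That mutation stabilizes Vasa complexes, but can weaken partner binding in another helicase even while it clamps RNA. Make your line with full-length wild type and try stalling it at lysis.

Use 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors, adding no magnesium or ATP. Hydrolysis needs magnesium, so chelation may prevent release. Bind to reductant-tolerant beads for one hour at 4°C and wash three times in that buffer.

Evidence for chelation is thin, so also pilot 5 mM magnesium acetate instead of EDTA, both alone and with ATP or AMP-PNP. These samples also protect mitochondrial ribosomes, which need magnesium. Compare silver-stained bands against an untagged control.

Submit conditions with and without nucleotide, because it recruits some partners and displaces others. Confirm hits by reciprocal immunoprecipitation of endogenous proteins and pull-downs with purified DDX28.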